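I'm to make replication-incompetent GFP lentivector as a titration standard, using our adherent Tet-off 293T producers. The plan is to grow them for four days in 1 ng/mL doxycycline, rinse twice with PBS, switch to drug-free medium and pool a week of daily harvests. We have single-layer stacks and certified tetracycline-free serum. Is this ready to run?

Stray tetracycline in the serum is the usual worry, but the certificate covers that. What holds my attention is passing liquid over a loosely attached layer that I need all week. A grip that is adequate at rest can fail under flow. Macrophages on the cavity walls of embryonic mouse brains come off during tissue preparation and staining, so their counts read low.

My producers cling weakly too. If I loosen them, I could lose late harvests and wrongly call this a poor line. Rinsed stacks do tend to give lower, more variable totals, probably for that reason.

Do I need the rinse? At 1 ng/mL, medium changes alone are known to induce these cells, so I'm striking it out. I'll drain gently and at once add warm, doxycycline-free medium, slowly, at 0.2 mL/cm². I'll discard and refeed at 24 hours, then harvest daily from 48 hours, recording titer and detached cells.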